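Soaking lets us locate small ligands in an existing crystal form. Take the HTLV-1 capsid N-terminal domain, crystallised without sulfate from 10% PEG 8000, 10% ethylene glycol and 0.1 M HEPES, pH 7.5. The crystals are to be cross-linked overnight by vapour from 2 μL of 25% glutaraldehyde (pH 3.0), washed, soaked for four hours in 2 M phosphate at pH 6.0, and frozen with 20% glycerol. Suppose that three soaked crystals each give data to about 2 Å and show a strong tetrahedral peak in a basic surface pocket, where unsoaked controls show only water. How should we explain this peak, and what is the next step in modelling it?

Protein crystals are roughly half solvent, with channels through which small ions diffuse readily, so four hours is ample for phosphate to reach accessible sites. At 2 M, even a weak site can be well occupied. Glutaraldehyde links neighbouring molecules, mainly through lysines, and helps the lattice survive transfer into such a different solution.

We might worry that cross-linking would block a basic pocket, or that the salt would disorder the crystals. Either would tend to erase a ligand peak, however, and here three crystals diffract to about 2 Å and all show one. The lattice has survived and the pocket is accessible.

The peak is best explained as bound phosphate. It has the right shape, sits among positive charges and appears only after soaking. Sulfate would look almost identical, but none was used in crystallisation or soaking. The sulfonate of HEPES was already available to the controls, which show only water, and neither glycerol nor a glutaraldehyde adduct would give a compact, strong tetrahedron.

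The next step is to remove any waters modelled in the peak and place a phosphate there, with phosphorus at the centre and P–O bonds of about 1.5 Å. We then refine its position, B factors and, if needed, occupancy in each dataset. A good fit will leave little difference density and put the oxygens roughly 2.6–3.2 Å from surrounding hydrogen-bond donors.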